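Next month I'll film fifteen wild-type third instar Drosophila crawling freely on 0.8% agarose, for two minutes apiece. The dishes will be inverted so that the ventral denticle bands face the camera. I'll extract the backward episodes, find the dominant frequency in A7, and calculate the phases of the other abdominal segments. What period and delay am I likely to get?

People often fret about locating segment boundaries in unlabelled animals, but your ventral view supplies the landmarks.

I would look instead at the assumption that ordinary observation will contain the rhythm you want. A frequency is defined by repetition, and an event that appears occasionally and stops almost at once offers very little of it.

Free larvae devote less than 1% of their time to backward crawling, usually just one or two waves. Your half hour should therefore contain under 18 seconds, in scattered pieces. You will probably get no trustworthy period or delay, although the software may still print numbers.

To get enough cycles, constrict the thorax with a single filament teased from dental floss and leave it on during filming. This brings on bouts of 3–10 backward waves, though nobody knows why. The handling needs practice: try an overhand loop ahead of the first abdominal band, snug enough to indent but not cut. Allow 30 seconds to settle, film as planned, and select straight bouts of at least three waves. Then expect a period near 1.8 seconds, with considerable variation, and a delay of about a tenth of a cycle per segment. Report these as constriction-induced values, since spontaneous crawling may have a different speed.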